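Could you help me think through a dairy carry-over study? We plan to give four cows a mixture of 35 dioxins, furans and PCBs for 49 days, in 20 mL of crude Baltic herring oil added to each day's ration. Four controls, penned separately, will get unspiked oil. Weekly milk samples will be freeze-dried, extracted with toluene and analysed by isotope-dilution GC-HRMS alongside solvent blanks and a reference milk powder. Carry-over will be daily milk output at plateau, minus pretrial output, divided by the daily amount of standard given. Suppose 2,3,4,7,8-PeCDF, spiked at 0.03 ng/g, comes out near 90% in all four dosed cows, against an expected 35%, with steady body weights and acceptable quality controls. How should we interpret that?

Your calculation assumes that the standard is the only new source of PeCDF once dosing starts, so I would check that first. Release from body fat could add to milk output, but steady weights and agreement among four cows make it a poor explanation for so large an excess. An analytical error of about 2.6-fold is also unlikely with isotope dilution and an acceptable reference powder.

The oil is a much stronger candidate. Baltic herring accumulates dioxins and furans, with 2,3,4,7,8-PeCDF especially prominent, and crude oil retains them. That contribution begins with dosing, so subtracting pretrial output doesn't remove it, and neither solvent blanks nor reference milk would reveal it.

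Taking your spike as 0.03 ng per gram of oil, 20 mL (about 18 g) delivers roughly 0.55 ng a day. For a true carry-over of 35% to appear as 90%, the added intake must be about 1.4 ng a day. The oil would need only about 0.05 ng/g of native PeCDF, which is entirely plausible when Baltic herring fat carries roughly tens to hundreds of picograms per gram.

The 90% is therefore most likely inflated by PeCDF from the oil, which is counted in the milk but missing from your denominator. Your controls can confirm this, since their output should rise by roughly 0.3 ng a day over pretrial levels. Subtract their rise from that of the dosed cows before dividing by the spike, or assay the oil and divide by native plus spiked intake. I would expect either to give something near 35%. As the study hasn't started, measure all 35 congeners in the carrier first, and preferably switch to a tested, refined vegetable oil.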